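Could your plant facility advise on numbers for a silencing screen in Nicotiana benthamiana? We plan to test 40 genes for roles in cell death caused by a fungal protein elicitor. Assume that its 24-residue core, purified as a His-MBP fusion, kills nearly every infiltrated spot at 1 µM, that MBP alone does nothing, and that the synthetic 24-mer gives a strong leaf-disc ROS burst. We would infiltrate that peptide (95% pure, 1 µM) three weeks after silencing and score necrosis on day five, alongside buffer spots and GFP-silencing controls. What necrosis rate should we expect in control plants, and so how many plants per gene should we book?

The near-complete killing belongs to the His-MBP fusion, whereas the screen would use the free peptide, for which your evidence is a ROS burst. That burst shows perception within minutes in discs bathed in solution. It does not establish that one infiltration will kill intact tissue, and flg22 is a familiar example of a peptide that gives strong ROS in this plant, usually without necrosis.

If a silenced plant stayed green on day five, you would want to conclude that its gene was required for death. Yet you would see the same thing if the peptide were cleared too quickly from the apoplast, or if killing depended on the stability, conformation or clustering provided by the carrier. Inactive MBP shows that the tag is insufficient alone, but leaves open whether it helps the core. Your GFP controls would reveal such a failure, though only after you had raised and silenced plants for all 40 genes.

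If the spots did die, the alternatives would be less troubling. Buffer spots cover wounding and the fragility of silenced leaves, and nonspecific toxicity from a 95% pure peptide at 1 µM is unlikely. So the main risk is having no necrosis to suppress. I cannot give you a control rate from these facts, as it could be anywhere from almost zero to almost complete, and extra plants would not rescue the low end.

Before booking, infiltrate peptide and fusion at 1 µM, with buffer and MBP alongside, into matched leaves of about six plants of screening age, preferably already carrying the GFP construct. Score them on day five. If the peptide kills nearly every spot, keep it. If it is weak or inactive while the fusion kills, run the screen with the fusion and use MBP as its negative control.

With a reagent giving about 90% necrosis, ten plants per gene is reasonable for finding large reductions, to around 20%, treating the plant as the replicate. At that point, book 400 plants plus ten GFP controls for each batch.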